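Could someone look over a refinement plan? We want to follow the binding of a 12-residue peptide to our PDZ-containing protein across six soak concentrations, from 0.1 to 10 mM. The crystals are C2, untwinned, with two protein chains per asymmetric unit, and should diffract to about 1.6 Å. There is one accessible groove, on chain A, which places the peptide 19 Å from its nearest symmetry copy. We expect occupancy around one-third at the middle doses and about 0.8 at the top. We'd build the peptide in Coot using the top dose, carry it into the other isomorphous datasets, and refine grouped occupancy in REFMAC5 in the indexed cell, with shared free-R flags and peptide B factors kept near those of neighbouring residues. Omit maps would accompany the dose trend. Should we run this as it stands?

Let's start with whether the crystal lets us treat the peptide as an ordinary partly occupied ligand. If it lay across a twofold axis in C2, it could overlap its own copy, and occupancies above one-half would be impossible. With the nearest copy 19 Å away, we have no such clash, so 0.8 is allowed. Binding only to chain A is also fine, since the two chains have different packing environments. We have no twinning and no stated reason to lower the symmetry.

Next we can push the dose both ways. Too little peptide gives density we cannot build, while too much can damage the lattice or saturate every dataset. Our expected one-third in the middle and 0.8 at the top put us in the useful range, and building at the top gives us the best model to carry through isomorphous data. The lowest doses may be indistinguishable from zero, which is a legitimate part of the trend.

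What about the B factors? If we free them completely, they trade off against occupancy, and if we tie them rigidly, real peptide mobility can read as lower occupancy. Keeping them near those of neighbouring residues, with one grouped occupancy at 1.6 Å, is a sensible compromise. Any remaining offset should affect absolute values more than the order of the doses, and we are following a trend without claiming a solution affinity.

Could carrying the model across make us see peptide that isn't there? That is what the omit maps test, while shared free-R flags stop reflections used in one refinement from becoming the test set in another.

We can be confident in this plan, and we should run it as it stands.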